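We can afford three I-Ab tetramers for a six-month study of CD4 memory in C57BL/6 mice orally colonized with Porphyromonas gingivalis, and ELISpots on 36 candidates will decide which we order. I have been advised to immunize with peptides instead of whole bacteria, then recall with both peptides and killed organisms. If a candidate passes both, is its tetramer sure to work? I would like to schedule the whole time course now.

No. Passing both is good evidence of natural processing, but it does not guarantee a working tetramer. It is still the right way to choose. Subcutaneous priming with whole P. gingivalis can give a negative peptide recall for an epitope whose tetramer finds cells after oral colonization. Although this is based on one epitope and no priming control, I would not let such a screen strike anything from your order.

Immunize with four pools of nine, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant, alongside adjuvant-only controls. Twelve days later, recall CD4 cells with three-peptide subpools and, in other wells, killed bacteria. Where both respond, repeat in new mice primed with that subpool, now testing individual peptides and bacteria. Pass over even a spectacular peptide response if bacteria recall nothing, since free peptide needs no processing.

Order your three best double positives, run enrichment at 25 nM in a small colonized-versus-sham cohort, and schedule the time course around the tetramers that show clear expansion in the colonized mice.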